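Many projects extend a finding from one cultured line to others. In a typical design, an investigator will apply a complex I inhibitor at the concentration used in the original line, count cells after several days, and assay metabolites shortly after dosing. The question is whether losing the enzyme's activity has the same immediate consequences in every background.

The concentration in this design comes from a single line, and nothing measured shows that it stops respiration in the others. Acute requirements can differ about twentyfold for BAY 87-2243, though only about twofold for EVP 4593 in the same cells. Cell counts cannot fill this hole, since lines with very different acute requirements can slow equally.

Each line therefore gets a respiratory titration extending either side of the intended dose. Basal oxygen consumption is recorded before sequential additions of inhibitor, oligomycin, separately optimized FCCP, and rotenone with antimycin A. DMSO is matched and kept within 0.1%. The working dose is the lowest that abolishes maximal respiration, since basal respiration can vanish before the block is complete.

That dose must slow parental cells but spare isogenic complex I knockouts, relative to vehicle. Seventy-two hours in high-glucose medium with pyruvate and uridine is suitable. Permeabilized cells should confirm a steep fall in pyruvate/malate-driven ATP synthesis, with succinate-driven synthesis preserved.

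Accept a high dose that meets these conditions, and replace any dose or drug that slows the knockouts.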